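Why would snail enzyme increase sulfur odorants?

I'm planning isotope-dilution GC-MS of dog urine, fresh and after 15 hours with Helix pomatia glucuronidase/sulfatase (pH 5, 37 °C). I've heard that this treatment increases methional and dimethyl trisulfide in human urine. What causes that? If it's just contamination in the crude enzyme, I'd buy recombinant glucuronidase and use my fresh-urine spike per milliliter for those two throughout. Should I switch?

The cause isn't known. In healthy adult human urine, both typically rise around ten- to fifteenfold, but neither has an obvious conjugation site and their urinary precursors are unidentified. Bacterial growth contributes little. Simple aging seems to add little odor, though the evidence for that is slight and unquantified. The compounds might come from the enzyme preparation, or they might form in side reactions during incubation.

Buying recombinant enzyme would therefore be a bet on one unproven explanation. The human factors aren't established for that enzyme or for dogs, so you need your own measurements either way.

1. Split one dog urine into a fresh aliquot, a treated aliquot and one incubated without enzyme. Prepare an enzyme-in-buffer blank too.

2. For treatment, mix 10 mL of urine with 10 mL of pH 5 acetate buffer and 0.2 mL of enzyme (over 100,000 glucuronidase units/mL), then incubate as planned.

3. Add labeled standards and take all four through your extraction and GC-MS.

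4. Keep any spike that gives an analyte-to-standard ratio within calibration, such as 1:5 to 5:1. Otherwise, change it and repeat.

5. Read the controls. An increase in treated urine alone needs no correction. If urine without enzyme increases, correct for that or incubate for less time. If the blank is high, subtract it or change enzyme. That is the result that would give you a reason to go shopping.

6. Start the series with a separate treated-urine mixture, using spike = measured treated concentration × urine aliquot volume. Repeat any dog's sample that falls out of range, and report increases in these two compounds as released or formed by treatment.

Stay with the snail enzyme for now, run those four preparations, and let their measured levels set your spikes.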